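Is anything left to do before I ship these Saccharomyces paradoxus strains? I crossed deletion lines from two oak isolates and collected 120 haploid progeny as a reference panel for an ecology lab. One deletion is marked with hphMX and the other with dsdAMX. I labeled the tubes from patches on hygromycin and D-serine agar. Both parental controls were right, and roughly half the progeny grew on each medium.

What stands out is that your dsdAMX labels rest on D-serine growth alone. Such calls can be wrong far more frequently than hygromycin calls. Your parents do not cover the recombinant backgrounds, and false positives can offset false negatives, preserving the ratio. Before shipping, PCR all 120 stocks, including the nongrowers. Use a shared flanking primer plus cassette-specific and gene-specific primers that yield different lengths. Recheck discrepancies from single colonies and relabel accordingly. Evidence is sparse even in S. cerevisiae, so compare bands with patches to learn how reliable the plates are in your species.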